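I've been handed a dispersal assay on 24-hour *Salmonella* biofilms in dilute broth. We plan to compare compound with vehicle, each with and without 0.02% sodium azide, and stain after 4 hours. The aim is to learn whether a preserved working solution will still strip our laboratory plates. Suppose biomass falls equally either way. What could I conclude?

An effect that survives an inhibitor makes me ask how much was really inhibited, since a little leftover activity can do a lot. Plant cells with an inducible growth-hormone gene can form extra callus tissue on its uninduced leak alone. Our bacteria will very likely stay active too, as silencing such biofilms takes about 6% azide for 2 hours. I couldn't claim that dispersal is independent of metabolism.

Nobody is asking that, though. We want to know whether the preserved solution strips plates, and the answer is the same whether or not the cells help. I'll run the four groups as planned and, given that result, report that 0.02% azide doesn't detectably impair removal.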